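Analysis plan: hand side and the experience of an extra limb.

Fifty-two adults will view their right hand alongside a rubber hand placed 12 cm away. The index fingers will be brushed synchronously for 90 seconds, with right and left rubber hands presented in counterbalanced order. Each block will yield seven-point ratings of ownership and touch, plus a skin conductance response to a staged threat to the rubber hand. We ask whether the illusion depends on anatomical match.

The primary outcome will be rubber-hand ownership, rated with the side-neutral statement "The rubber hand felt like part of my body." We will compare sides with a paired t-test and report the mean difference, its confidence interval and dz = t/√n.

Ownership will not be pooled with touch on both hands. With the real hand visible, dual touch can remain strong beside a wrong-sided hand while ownership falls, so a composite could cost about half our power. High touch ratings in that block will not count as ownership or as control failure.

Dual touch, owning two hands and real-hand disownership will be separate secondary outcomes. We will claim a dissociation only if participants' ownership differences minus their touch differences are reliably above zero. Because support for unchanged touch is limited, we will describe it as unchanged only if it passes an equivalence test within our chosen margin of half a scale point.

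Threat responses will provide an independent paired test of ownership. Their smaller expected effect requires roughly 50 participants and determines our sample size.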